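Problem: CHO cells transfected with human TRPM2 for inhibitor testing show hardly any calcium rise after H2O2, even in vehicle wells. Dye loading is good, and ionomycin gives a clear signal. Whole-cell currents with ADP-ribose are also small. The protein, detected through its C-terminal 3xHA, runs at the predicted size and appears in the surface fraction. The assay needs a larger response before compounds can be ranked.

Most people first raise the agonist dose or transfect more DNA, but neither addresses the likely cause. A triple HA tail leaves human TRPM2 on the surface while nearly silencing peroxide responses and greatly weakening currents, even at 0.6 mM ADP-ribose.

Mutate the codon just after the first HA repeat to a stop, and confirm it by sequencing. Expect most activity to return. The evidence is limited and comes from HEK-293 cells, so test both stimuli against untagged and mock CHO controls before screening.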